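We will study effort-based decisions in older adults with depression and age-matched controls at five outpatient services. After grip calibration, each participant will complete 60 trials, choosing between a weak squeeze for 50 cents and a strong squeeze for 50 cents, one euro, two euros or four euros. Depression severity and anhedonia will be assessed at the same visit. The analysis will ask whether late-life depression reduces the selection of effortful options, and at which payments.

**Rationale.** The group comparison will be reported both including and excluding participants whose choice never varies. Those who always select the strong squeeze may be about three times as numerous, proportionally, among patients. With an always-strong fraction p and a rate f in the others, the observed rate equals p + (1 − p)f, and the reward slope shrinks by the factor 1 − p. Patients can therefore seem unusually willing at low pay while a high-pay deficit in most of them goes unseen. A single model with Gaussian random effects may capture this mixture inadequately. Evidence across laboratories is uneven, so we will establish whether the imbalance exists in this cohort.

**Procedure.**

1. Individual choice proportions will be plotted by payment. Participants with 60 strong choices and those with none will receive separate flags.
2. The frequency of each flag will be reported by group and compared using Fisher's exact test.
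3. Choices will be modeled by mixed logistic regression on group, payment, their interaction, age, sex and service, with random participant intercepts and slopes. The complete cohort is primary, and an identical model of unflagged participants is secondary.
4. Both models will supply group contrasts with 95% confidence intervals at all four payments and for the highest minus the lowest.
5. Symptoms and calibrated force will be compared by flag status, controlling for diagnosis.
6. Associations between symptoms and choice will be estimated in both samples.

**Interpretation.** Excluding always-strong responders conditions on the outcome and depresses the mean most in the group with more of them. Should the models disagree, we will present the frequency of inflexibility and the behavior of flexible responders as distinct findings. Should flags be rare and balanced, we expect little difference. Inflexibility has no established cause and will not be taken as evidence of strong motivation.

**Sample size.** Enrollment will preserve power for the secondary model if one patient in four is flagged.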